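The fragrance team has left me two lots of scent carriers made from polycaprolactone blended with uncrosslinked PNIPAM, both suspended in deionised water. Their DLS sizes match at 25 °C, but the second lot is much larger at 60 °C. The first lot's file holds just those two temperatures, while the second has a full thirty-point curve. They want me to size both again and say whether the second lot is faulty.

Those files suggest that one lot was heated quickly and the other slowly. With unlinked PNIPAM chains, that alone could explain the gap, since a rapid crossing tends to leave smaller particles. Stable readings would prove little, because in water either size can persist.

I will bring both lots to one concentration and give them identical jumps from 25 to 60 °C, aiming for at least 10 °C/min in the sample itself. I want five readings at each end, with around 30 seconds of settling when hot. Cycling three to five times will tell me whether the cold distributions come back.

Then I can compare the percentage of diameter lost, writing the measured rate, weighting, medium and time spent hot next to each value. Only a gap that survives matched heating counts against the second lot. Any check of transition temperatures gets its own stepped run.

I am extrapolating from other PNIPAM systems to polycaprolactone blends, so I will also reset the first lot at 25 °C and warm it at 0.1 °C/min to see whether it finishes larger.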